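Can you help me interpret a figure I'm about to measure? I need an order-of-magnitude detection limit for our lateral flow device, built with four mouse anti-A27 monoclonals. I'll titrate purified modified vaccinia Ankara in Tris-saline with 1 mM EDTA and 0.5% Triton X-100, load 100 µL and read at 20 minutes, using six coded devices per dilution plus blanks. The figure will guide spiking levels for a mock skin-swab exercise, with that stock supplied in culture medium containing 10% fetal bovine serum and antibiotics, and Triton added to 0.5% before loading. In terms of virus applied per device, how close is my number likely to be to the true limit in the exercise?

The limit depends mainly on how much A27 reaches the test line and how well the antibodies capture it. You are using the same virus stock and the same 0.5% Triton in both settings, so the antigen per unit of virus and its exposure by detergent should match.

The remaining difference is the medium, which would have to alter flow or binding substantially to move the limit tenfold. Ten percent serum contributes roughly 4 mg/mL of protein, comparable to the blocking protein in many running buffers, and barely changes viscosity. Fetal serum contains little immunoglobulin to interfere with mouse monoclonals. Salt and pH are broadly similar, and neither the antibiotics nor the absence of EDTA should matter to binding. Any small change in line intensity is likely to be comparable to the uncertainty from your dilution spacing and six devices per level.

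With the same 100 µL load and 20-minute read, your figure should give the right order of magnitude, probably within roughly two- to threefold, and you can use it to set the spiking levels.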